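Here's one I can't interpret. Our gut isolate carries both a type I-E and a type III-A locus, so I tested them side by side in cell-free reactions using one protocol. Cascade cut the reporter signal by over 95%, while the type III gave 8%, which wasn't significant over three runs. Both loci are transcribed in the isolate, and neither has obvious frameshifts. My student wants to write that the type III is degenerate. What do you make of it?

I wouldn't call it degenerate, because a protocol that suits Cascade can easily miss type III activity. Cascade represses by binding DNA on either strand, often at the promoter. Csm needs a crRNA complementary to the transcript, so check that first.

If you pre-expressed before adding reporter, repeat with all plasmids added together, giving each schedule its own nontargeting control. A head start strengthens Cascade repression but can erase Csm repression, though why is unclear and your system may differ.

Then try three or four guides in the 5' UTR or early coding region, since late sites can fail, using the III-A repeat, with target flanks that cannot pair with the repeat tag. Include the cognate Cas6 and any Csm6, and run a known active Csm alongside.

If it stays negative, check crRNA processing and catalytic residues, then try interference against a transcribed plasmid target in cells. For now, your student can write "no significant repression under these conditions."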